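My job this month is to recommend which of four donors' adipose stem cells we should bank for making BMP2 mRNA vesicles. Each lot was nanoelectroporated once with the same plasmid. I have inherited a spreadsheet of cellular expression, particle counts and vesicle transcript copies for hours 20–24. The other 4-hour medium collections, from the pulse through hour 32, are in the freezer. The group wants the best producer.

Vesicle mRNA can peak with cellular mRNA, roughly 8 hours after poration, and fade while expression persists, even though particle output peaks around hour 12. My spreadsheet may therefore rank donors on their leftovers.

I'll thaw the other fractions and measure copies and particles in each, since I can't assume these donors share that timing. For each donor, I'll add up fractions from the pulse onward, cutting off once they contribute mainly particles. Then I'll compare total copies per producer cell and pooled copies per particle before recommending a lot.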